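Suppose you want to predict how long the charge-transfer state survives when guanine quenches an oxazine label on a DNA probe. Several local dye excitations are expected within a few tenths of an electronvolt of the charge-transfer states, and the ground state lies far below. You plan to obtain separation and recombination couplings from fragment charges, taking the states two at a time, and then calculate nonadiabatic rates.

Does the distant ground state make the recombination coupling safe?

No. In a congested spectrum, two-state fragment charge difference (FCD) can give values tens of times above multistate FCD, perhaps through mixing that it leaves out. The rate follows the squared coupling, so a thirtyfold difference changes the lifetime about a thousandfold.

What should you check for this probe?

Check recombination itself, since results vary by laboratory and agreement for separation is no guarantee. Diagonalize the donor-minus-acceptor charge matrix spanning the ground state and all low-lying excitations. Group the eigenvectors by eigenvalues near 0 and ±2, transform the Hamiltonian, and rediagonalize within the groups. Compare the couplings between groups with your pairwise values, then repeat with a few more states from the same calculation.

Which lifetime should you use if the schemes disagree?

The disagreement does not tell you which is nearer the truth, but multistate FCD is a sensible place to begin. Use its lifetime for the probe, and quote the range across schemes and state counts.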